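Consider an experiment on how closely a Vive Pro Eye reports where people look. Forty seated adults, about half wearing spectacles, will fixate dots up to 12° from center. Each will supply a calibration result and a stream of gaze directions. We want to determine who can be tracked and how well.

Keeping passes and dropping failures loses trackable people and admits poor data. Gaze estimates come from images of illuminated eyes. Spectacles tend to fold the rubber flaps over the illuminators, sometimes sparing the display, so clear vision cannot prove clear illumination. Therefore lower the flaps, warm the headset to reduce fog, and retry failures, which generally works in informal experience.

Passing gives no error size, and spectacle wearers remain less accurate and less precise. For head-fixed dots, compute θ = arccos(g·t) from unit gaze and eye-to-target vectors. Judge every session by θ's mean and standard deviation.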